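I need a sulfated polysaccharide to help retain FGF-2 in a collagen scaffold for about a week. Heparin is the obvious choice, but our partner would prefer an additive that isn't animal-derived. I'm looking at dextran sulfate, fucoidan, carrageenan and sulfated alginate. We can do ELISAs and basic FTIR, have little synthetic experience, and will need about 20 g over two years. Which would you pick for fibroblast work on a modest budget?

I'd pick dextran sulfate. It's made from bacterial dextran, binds FGF-2, and is cheap and consistent enough that you can buy all 20 g as one lot. Choose a high molecular weight grade, around 500 kDa, which leaches more slowly, and get an animal-free statement from the supplier.

The main risk is that it washes out and takes the FGF-2 along. Start with 0.5, 2 and 5% of collagen mass, watching for precipitation or altered gelation. For a porous scaffold, blend it in, freeze-dry, crosslink the collagen with EDC/NHS and wash thoroughly. This only entraps it, since it has no carboxyls to couple. Load FGF-2 afterward, starting around 100 ng per scaffold.

Follow release for seven days by ELISA against plain collagen and a heparin benchmark, using low-binding tubes and 0.1% BSA. Put the polymer in your standards too, as it can mask detection. A dimethylmethylene blue assay tracks leaching better than FTIR. Check fibroblast proliferation on week-old scaffolds, because retained FGF-2 isn't necessarily active and free dextran sulfate can inhibit growth.

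If washout is too fast, sulfated alginate is the best alternative because it can be coupled covalently, provided you can afford to buy it or find someone to make it. I'd pass on carrageenan for its inflammatory activity and fucoidan for its batch variability. Powder sold as fucoidan can even be mostly something else, so each lot would need fucose and sulfate analysis beyond your FTIR.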